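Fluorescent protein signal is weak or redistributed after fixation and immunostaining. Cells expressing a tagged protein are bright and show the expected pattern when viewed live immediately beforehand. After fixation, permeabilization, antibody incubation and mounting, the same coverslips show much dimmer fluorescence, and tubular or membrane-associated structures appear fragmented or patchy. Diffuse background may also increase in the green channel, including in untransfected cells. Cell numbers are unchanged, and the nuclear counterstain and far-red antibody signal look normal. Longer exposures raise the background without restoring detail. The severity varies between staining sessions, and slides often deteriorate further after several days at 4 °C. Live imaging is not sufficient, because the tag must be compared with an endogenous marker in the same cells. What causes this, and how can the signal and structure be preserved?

Fixation is the likeliest cause, particularly old or methanol-containing formaldehyde. Alcohols denature fluorescent proteins and extract membranes, slow or cold fixation lets tubules fragment, and aged fixative or prolonged fixation increases green autofluorescence. Use fresh, methanol-free 4% formaldehyde in PBS or PHEM at pH 7.0 to 7.4, warmed to 37 °C. Add it immediately after removing the medium, without a rinse, and fix for 10 to 15 minutes. If tubules still break, include 0.1% glutaraldehyde, then quench its autofluorescence with fresh 1 mg/mL sodium borohydride for about 7 minutes. Check that the endogenous epitope tolerates this.

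Permeabilization is the next suspect, because Triton can extract membrane proteins even after fixation. Limit it to 0.1% for 5 minutes, or substitute 0.05 to 0.1% saponin, kept in the blocking and antibody solutions. Never let the coverslips dry.

Deterioration during storage points to the mountant, since GFP and YFP dim at acidic pH and nail polish solvents can quench them. Use a fresh, fluorescent protein compatible medium at about pH 8 to 8.5, preferably non-hardening, and seal with VALAP or silicone. Store slides in the dark and image within a day or two.

To identify the damaging step, follow one field in a glass-bottom dish at identical settings while live, after fixation, after permeabilization and in mountant. Include untransfected cells to track background, and compare old and fresh fixative in parallel dishes. Modest dimming on fixation is normal, but the pattern should survive.

If structure is preserved but the signal remains weak, stain the tag with an antibody or dye-labeled nanobody. An orange-red dye such as Alexa Fluor 555 avoids most of the green background and separates well from the far-red marker. If the structure survives no fixative, image it live on a gridded dish, fix immediately, and relocate the same cells after staining.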